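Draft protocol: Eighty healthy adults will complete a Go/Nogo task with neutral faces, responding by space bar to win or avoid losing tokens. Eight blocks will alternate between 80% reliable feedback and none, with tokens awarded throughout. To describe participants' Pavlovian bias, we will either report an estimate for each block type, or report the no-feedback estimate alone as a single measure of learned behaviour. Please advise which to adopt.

Comments: The second option assumes that hiding results exposes learning without disturbing behaviour. Yet cues hold their value after actions stop producing anything visible. This may erode the feeling of control and favour automatic reactions, or it may encourage restraint.

In this design, no-feedback blocks bring less pressing, mainly for faces that threaten loss. Measured bias runs about 40% higher, a provisional figure, even though accuracy improves slightly overall. Reporting those blocks alone would present an elevated score as people's ordinary bias. Adopt the first option:

1. State in advance that bias should be larger without feedback.
2. Compute accuracy by participant, condition and block.
3. Score each block type as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), and adjust their comparison for block number.
4. Show all four condition changes beside overall accuracy, noting whether go-to-win is near ceiling.
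5. Describe lower perceived control and more cautious responding as two unresolved explanations.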